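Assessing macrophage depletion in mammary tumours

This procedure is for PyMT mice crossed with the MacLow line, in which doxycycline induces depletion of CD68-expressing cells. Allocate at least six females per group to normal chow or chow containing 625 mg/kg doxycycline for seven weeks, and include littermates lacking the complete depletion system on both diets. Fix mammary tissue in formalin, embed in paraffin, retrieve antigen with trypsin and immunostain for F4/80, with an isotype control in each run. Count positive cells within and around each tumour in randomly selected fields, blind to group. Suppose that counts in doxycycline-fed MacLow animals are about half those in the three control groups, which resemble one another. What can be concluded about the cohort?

The comparison must separate depletion from the effects of doxycycline and of the transgenes. Doxycycline can affect inflammation and tumour growth, but littermates lacking the complete system receive it too. MacLow animals on normal chow test for leaky depletion. Since all three control groups agree, neither factor alone explains the halving.

Depletion depends on CD68, whereas counting depends on F4/80, so a mismatch between the markers would not necessarily cancel. In mouse mammary tumours, however, they label largely overlapping macrophage populations. F4/80-positive cells that escape targeting, including some eosinophils, would tend to make the depletion look smaller. A spurious halving would require about half the macrophages to remain present but lose detectable F4/80, only in induced animals. That is much less likely than their removal by the depletion system. Fixation and trypsin retrieval affect detection, but should do so similarly across groups processed together.

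Depletion might also delay tumour progression, so that the fields differ in stage or necrosis as well as treatment. This could modify the size of the reduction, but it would itself be a consequence of depletion, and counting both within and around tumours makes simple redistribution an unlikely explanation.

The cohort therefore shows successful, doxycycline-dependent partial depletion, with roughly 50% fewer F4/80-positive macrophages per field in and around the tumours at seven weeks. It can reasonably be treated as macrophage-reduced, although the counts do not show that every subset was equally affected.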